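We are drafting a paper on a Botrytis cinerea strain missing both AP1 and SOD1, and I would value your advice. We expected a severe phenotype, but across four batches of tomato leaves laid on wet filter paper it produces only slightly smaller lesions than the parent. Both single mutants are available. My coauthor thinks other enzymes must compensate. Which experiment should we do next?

Change the plants before searching for backup enzymes. This double mutant can look nearly normal on detached tomato while failing at more than half its inoculation sites on Arabidopsis.

Put the parent, both singles and the double through a simultaneous comparison on tomato and rooted bean, Nicotiana benthamiana and Arabidopsis. Each contributes something: Arabidopsis may distinguish the double from sod1 while overlooking ap1 alone. Use ungerminated spores and three independent runs.

Report infection frequency as well as droplet-corrected area relative to the parent for that host and run. Fit strain, host and their interaction, including run and plant effects. If the interaction holds, a pooled average would blur your finding.

Follow with Arabidopsis that cannot properly activate RBOHD, alongside normal plants. Divide the mutant's fold gain on the impaired line by the parent's fold gain. A confidence interval exceeding one supports sensitivity to the host burst. Expect partial recovery, and verify normal unstressed growth.

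Do not assert that tomato has a weaker burst, which is untested. Adding attached tomato will show whether detachment contributes.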